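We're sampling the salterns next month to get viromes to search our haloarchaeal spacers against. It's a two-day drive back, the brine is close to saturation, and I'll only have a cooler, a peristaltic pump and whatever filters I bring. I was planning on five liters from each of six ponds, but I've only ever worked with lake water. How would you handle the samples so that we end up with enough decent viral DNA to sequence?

I'd take one liter per pond, filter out the cells on site, and bring the filtrate home to concentrate. Near-saturated ponds typically hold 10^8 to 10^9 virus particles per mL, so a liter should give ample DNA even after losses. The main difference from lake water is that many haloviruses fall apart in low salt, so keep every rinse and buffer salty until lysis.

1. Record salinity, diluting an aliquot for the refractometer, and collect brine without stirring up sediment. Save the five-liter volumes for any much less salty ponds.
2. Pass it through 20 to 50 µm mesh, then 3 µm, 0.8 µm and 0.22 µm filters. Use 142 mm PES membranes or capsules, pump slowly, and bring three times your usual number, because brine clogs them quickly. A 0.45 µm final filter is faster and passes more large viruses, but also more cells.
3. Keep the filters in DNA preservative, since spacers from the same ponds are likely to give your best matches.
4. Carry the filtrate dark and cool, without freezing. Two days is fine, as are a few salt crystals. Skip chloroform, which destroys lipid-containing haloviruses.
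5. Back home, refilter and concentrate by 30 to 100 kDa tangential flow. Alternatively, add 10% PEG 6000 with no extra salt, leave overnight at 4 °C and spin at 10,000 g for 40 minutes. Resuspend in 18 to 20% buffered salt water.
6. DNase works poorly in brine, so extract half untreated. Desalt and digest the rest, accepting some loss of fragile viruses. Use SDS and proteinase K, and dilute the lysate before column cleanup so that salt doesn't carry over.
7. Choose a library prep that captures single-stranded DNA, or you'll miss some pleolipoviruses. Avoid whole-genome amplification, which skews abundances.

If the filters clog or the pump dies, bring raw brine home cool and spin out the cells before filtering. Pack fresh water to rinse the pump head, because drying salt can seize it.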